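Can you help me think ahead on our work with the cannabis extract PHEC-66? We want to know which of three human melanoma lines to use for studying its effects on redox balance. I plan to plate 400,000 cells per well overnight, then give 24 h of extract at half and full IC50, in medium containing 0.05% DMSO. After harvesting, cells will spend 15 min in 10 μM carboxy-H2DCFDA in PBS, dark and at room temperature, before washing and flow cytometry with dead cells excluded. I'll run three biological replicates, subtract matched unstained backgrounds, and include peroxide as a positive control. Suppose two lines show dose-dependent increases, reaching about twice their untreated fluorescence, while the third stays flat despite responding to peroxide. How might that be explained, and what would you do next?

I'd start with what this dye assumes. It works best in unpigmented cells that load it, cleave its esters, retain it and let its fluorescence escape. Melanoma lines can differ in these respects, particularly through melanin, which absorbs light and scavenges oxidants. Could that hide a response? Constant optical attenuation would largely cancel in a within-line fold change, and the third line's peroxide response shows that it can report oxidation. Masking a doubling would require a signal close to background, or treatment roughly halving dye retention or detection. That seems unlikely if stained cells sit well above unstained ones, although a large peroxide dose could overstate the assay's sensitivity.

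I also wonder about DMSO stress, but 0.05% is only about 7 mM and is usually well tolerated. It would have to double the signal by itself, and a constant solvent concentration cannot explain a rise with extract dose. I'd simply include it in the untreated wells.

Timing matters more for interpreting the flat line. I'm looking only at survivors at 24 hours, so I could miss an early burst or cells that oxidised and died. That limits what a negative means, though the half-IC50 dose makes selective loss a less convincing explanation.

My likeliest reading is a real difference between lines: the extract increases oxidant burden in two, while the third generates less or buffers it better, perhaps through glutathione and NRF2-regulated enzymes. Since each receives its own IC50, the third may be inhibited without sustained oxidative stress. I'd take the two responders forward and keep the third as a contrast. Next I'd measure at roughly 1, 3, 6 and 24 hours, add a peroxide titration, and confirm with reduced and oxidised glutathione measurements. Finally, I'd test whether N-acetylcysteine reduces both fluorescence and viability loss, to help distinguish a cause of injury from its consequence.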